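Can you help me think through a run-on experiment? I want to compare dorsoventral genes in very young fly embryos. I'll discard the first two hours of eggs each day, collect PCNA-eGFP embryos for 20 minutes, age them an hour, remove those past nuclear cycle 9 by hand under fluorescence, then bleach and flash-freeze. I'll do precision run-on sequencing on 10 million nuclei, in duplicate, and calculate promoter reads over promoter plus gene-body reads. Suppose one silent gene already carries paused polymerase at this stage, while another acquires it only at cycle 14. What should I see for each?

Run-on sequencing maps engaged polymerase by letting it add a labelled nucleotide. A paused polymerase gives reads roughly 30–60 bases downstream of the start site, an elongating one gives reads through the gene body, and an unoccupied gene gives almost nothing.

Each nucleus contributes, so older embryos could count disproportionately: a cycle 14 embryo has about 6,000 nuclei, against a few hundred at most in yours. However, discarding the first eggs clears most retained embryos, your collection is only 60–80 minutes old at sorting, and a surface packed with fluorescent nuclei is easy to spot and remove. Together, those steps should keep older embryos from supplying the signal.

The already paused gene should show a clear promoter peak in both duplicates, with a nearly empty body and a ratio approaching 1. The gene that acquires polymerase at cycle 14 should show only background in both regions. Its ratio will be noisy or undefined because there are so few reads, so score it as unoccupied from its read counts.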